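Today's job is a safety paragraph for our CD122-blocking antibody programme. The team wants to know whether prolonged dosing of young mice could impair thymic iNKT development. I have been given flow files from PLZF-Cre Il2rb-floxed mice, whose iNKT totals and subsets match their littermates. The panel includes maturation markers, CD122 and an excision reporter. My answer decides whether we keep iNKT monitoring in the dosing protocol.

Most people would cite the normal counts and drop the monitoring. But this driver removes the gene gradually, spares some cells and leaves receptor on the rest, while an antibody could block signalling throughout development.

I need to see when CD122 actually goes. For every stage, I will tabulate the reporter-positive fraction and its remaining staining, (deleted − background) / (same-stage control − background). If cells mature with receptor still present, these mice cannot tell me that blockade is harmless. Given the severe germline defect, I will keep the monitoring in.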